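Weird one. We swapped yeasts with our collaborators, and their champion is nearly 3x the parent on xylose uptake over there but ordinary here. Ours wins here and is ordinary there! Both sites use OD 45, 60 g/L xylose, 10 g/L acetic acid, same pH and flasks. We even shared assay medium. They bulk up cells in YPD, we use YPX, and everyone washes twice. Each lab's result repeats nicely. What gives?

The preculture medium is almost certainly the place to look. At OD 45 with that much acetic acid, cells grow little and struggle to make new proteins, so the assay depends heavily on what they built beforehand. Washing doesn't reset that. Their champion may switch from glucose to xylose quickly despite the acid, or express its xylose machinery even on glucose, giving it a big lead over a repressed parent that disappears when YPX induces everyone. Yours probably has a higher rate once fully induced. Each lab would then have picked the winner for its own protocol.

Test this at one site by growing both champions and the parent in both YPD and YPX, in triplicate. Harvest at the same growth stage while sugar remains, since running out of glucose can relieve repression. Match biomass and sample frequently over the first eight hours, including acid-free controls to see whether either advantage is specific to acid stress. Compare absolute rates per gram of dry weight, since a threefold lead can reflect a slow parent and OD readings differ between instruments. I'd expect the ranking to follow the starter.

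If it doesn't, compare harvest age and residual sugar, swap yeast extract, peptone and parent stocks, and then check fill volume, closures and shaker orbit, which change oxygen supply even in identical flasks.

If it does, you have two usefully different strains. Report both conditions, and screen with both from now on. Favor the YPD winner if cells in the real process consume glucose first, whether in propagation or in the hydrolyzate itself, and the YPX winner if xylose-grown cells enter a low-glucose liquor. Confirm the choice in your actual feedstock.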